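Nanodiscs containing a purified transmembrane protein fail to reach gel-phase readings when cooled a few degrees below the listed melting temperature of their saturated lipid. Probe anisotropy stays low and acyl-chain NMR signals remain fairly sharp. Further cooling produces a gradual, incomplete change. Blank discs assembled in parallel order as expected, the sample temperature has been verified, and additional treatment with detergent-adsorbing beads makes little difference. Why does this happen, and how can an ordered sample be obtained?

Most likely the protein has lowered the transition and left too little unperturbed lipid to freeze cooperatively. Lipids touching the scaffold already pack poorly, and your protein both displaces lipid and probably disorders about two layers around itself, because straight chains fit poorly to its rough surface and hydrophobic thickness. In a roughly 10 nm disc, that can leave almost no ordinary bilayer, so the transition broadens, shifts down and never completes. Blank discs retain a central patch that can order.

In DMPC discs of this size, even one small protein can lower the midpoint by roughly 10 °C. The shift depends on the protein, so measure yours first. Follow DPH anisotropy or Laurdan polarization to 15 to 20 °C below the listed transition, alongside blank discs and liposomes. Look for a plateau, which may fall short of the blank value because boundary lipid stays disordered.

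If that is too cold or not ordered enough, I would reassemble in larger discs with more lipid per protein:

- Move from MSP1D1, if that is your scaffold, to MSP1E3D1 (about 13 nm), or to MSP2N2 (about 16 nm) for a large protein.
- For DMPC with MSP1E3D1, start from about 150 lipids per scaffold and screen 10, 20 and 30% less to allow for the protein. Underfilled discs also order poorly.
- Assemble near the melting temperature with about four discs per protein to favour single occupancy. Remove empty discs through the protein's tag, since they would give a misleading transition, then run size exclusion.

The other cause worth considering is native lipid carried through purification. Unsaturated lipids depress melting, and beads remove them poorly. A phosphate assay combined with protein quantification will reveal a low lipid count, while mass spectrometry of an extract will reveal foreign lipids. If you find them, wash the immobilized protein with detergent containing your saturated lipid, and check that activity survives.

If larger discs cost too much NMR signal, use a higher-melting lipid, such as DPPC (41 °C) in place of DMPC (24 °C), provided the protein tolerates warm assembly. Pressure also raises the transition, by about 20 °C per kbar, counted from the loaded discs' own midpoint. For a true bulk gel phase, fall back on lipid-rich proteoliposomes and solid-state NMR.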